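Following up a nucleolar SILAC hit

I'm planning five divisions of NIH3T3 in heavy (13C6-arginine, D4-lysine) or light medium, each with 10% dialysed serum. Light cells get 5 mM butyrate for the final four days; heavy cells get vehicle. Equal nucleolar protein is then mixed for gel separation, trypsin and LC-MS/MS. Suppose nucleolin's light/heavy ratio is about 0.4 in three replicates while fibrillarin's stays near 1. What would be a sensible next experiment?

If this hit later proved wrong despite agreeing replicates, the likeliest culprit would be nucleolar isolation, which happens before the samples are mixed. Nucleolin exchanges rapidly with the nucleoplasm and is more easily extracted than fibrillarin, so butyrate-treated nucleoli could shed it during preparation while fibrillarin stayed put. That would require an extra 60% loss from treated material under identical handling. This is possible, but a real decrease is more likely, since four days of butyrate should slow growth, and nucleolin abundance follows proliferation.

Labelling artefacts fit poorly. Five divisions give roughly 97% incorporation, and both residual light protein and arginine-to-proline conversion would raise the light/heavy ratio, whereas nucleolin's has fallen. Fibrillarin's steady ratio also argues against a large mixing error.

The result therefore supports about 60% less nucleolin per unit of nucleolar protein. A sensible next experiment is to repeat the treatment and immunoblot nucleolin and fibrillarin in whole-cell, nucleoplasmic and nucleolar samples, alongside immunofluorescence of intact fixed cells. Lower whole-cell nucleolin would indicate reduced abundance, while an unchanged total with a shift into the nucleoplasm would indicate redistribution. Imaging bypasses the isolation and so also confirms whether the depletion exists in the cell.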